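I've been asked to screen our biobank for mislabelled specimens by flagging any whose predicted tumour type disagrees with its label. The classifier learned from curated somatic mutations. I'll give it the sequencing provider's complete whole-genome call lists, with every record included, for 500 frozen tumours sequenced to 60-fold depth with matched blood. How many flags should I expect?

Thin coverage would be the obvious concern, but 60-fold is ordinary for this work.

More important is that every specimen passes through one process whose mistakes the model never saw in training. Scattered mistakes probably leave a pattern recognisable, whereas a recurring one bends all the samples in a common direction.

Here the process is the provider's caller, and the complete lists include its rejected calls. I should therefore expect far more flags than real swaps, and I could end up discarding correctly labelled tissue.

Most of those false alarms may have one source. Removing a single context-specific false substitution can close about four-fifths of the gap between unfiltered and filtered accuracy, though the evidence is narrow. I'll score securely identified tumours both ways, compare the 96-class spectra of failed, passing and training calls, and remove each leading excess alone before rescoring. I'll confirm the best candidate in held-out tumours. The screen itself will use fully filtered calls, since removing one artefact gives only partial recovery.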